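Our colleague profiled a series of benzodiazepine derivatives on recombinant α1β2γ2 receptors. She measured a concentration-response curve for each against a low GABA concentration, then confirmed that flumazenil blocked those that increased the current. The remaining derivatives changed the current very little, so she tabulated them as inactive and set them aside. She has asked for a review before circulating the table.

The derivatives that were set aside are the ones that most need flumazenil. Their curves could reflect no binding, silent binding, or classical-site potentiation cancelled by inhibition elsewhere. The last is especially plausible with a 4′ halogen on the pendant phenyl ring, although each compound needs its own test. Diazepam competition would not settle this, because inhibition at another site resembles antagonism.

She should complete the work as follows.

1. Record full curves, about 1–3000 nM, with and without 3 µM flumazenil for every flat or inhibitory derivative. For clear potentiators, checks near EC50 and EC80 suffice unless activity persists, in which case full curves are needed.
2. Hold GABA near EC10 and pre-apply the derivative and antagonist. Verify complete block of diazepam potentiation, and take fresh cells when washout is incomplete.
3. Compute A = I(GABA + derivative) / I(GABA) and B = I(GABA + flumazenil + derivative) / I(GABA + flumazenil). Correct both with time-matched controls, since rundown can pass for inhibition.
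4. Complete at least four independent experiments. Count inhibition only if it depends on concentration and the plateau's confidence interval excludes 1.

The pattern that would most change her table is a flat A with a falling B. That entry should become "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."

Two flat curves justify "no detectable modulation under these conditions," followed by diazepam competition for silent binding. A rising A with B at 1 assigns potentiation to the classical site. If both rise, she should add more flumazenil, which will suppress the response if the derivative was outcompeting it. Similar falls in both indicate inhibition independent of that site.

Cancellation would remain an inference, since the supporting evidence is slight and the inhibitory site is unknown. She can check it using receptors without a working benzodiazepine site, where inhibition should emerge with no antagonist.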